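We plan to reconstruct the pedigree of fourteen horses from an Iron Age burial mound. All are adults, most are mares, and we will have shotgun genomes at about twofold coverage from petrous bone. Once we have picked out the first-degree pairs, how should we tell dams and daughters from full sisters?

You are separating two relationships with the same average sharing, a job usually left to one estimate. Whenever one number assigns a category, an error in it can produce a perfectly ordinary-looking member of the wrong category.

Here that number would be k0, the fraction of the genome with no copy shared by descent. In ancient humans, lcMLkin can overestimate it, for unknown reasons, until parent and child cluster with siblings despite good coverage. I would suspect the same risk in horses, where it would put a dam in her daughter's generation.

So examine every first-degree pair along the chromosomes before drawing anything. Plot pseudo-haploid mismatch rates in 1 Mb windows, widening them if noisy. If unrelated horses average b, dam and daughter should stay near 0.75b, while sisters move among b, 0.75b and 0.5b. Check runs of homozygosity, since close breeding alters this. If a horse reference panel supports imputation, also confirm that shared segments cover nearly all the autosomes in each proposed dam and daughter.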